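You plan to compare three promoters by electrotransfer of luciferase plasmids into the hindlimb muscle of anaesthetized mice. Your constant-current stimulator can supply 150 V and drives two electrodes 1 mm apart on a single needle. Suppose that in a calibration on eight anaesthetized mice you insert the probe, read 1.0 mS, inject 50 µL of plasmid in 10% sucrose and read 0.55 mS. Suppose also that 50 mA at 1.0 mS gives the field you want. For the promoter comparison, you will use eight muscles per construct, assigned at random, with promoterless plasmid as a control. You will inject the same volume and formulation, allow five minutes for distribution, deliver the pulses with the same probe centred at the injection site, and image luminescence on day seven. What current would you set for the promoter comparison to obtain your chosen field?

With a fixed electrode geometry, the field follows the voltage between the electrodes, which is current divided by conductance. My target of 50 mA at 1.0 mS therefore means 50 V across 1 mm, nominally 500 V/cm. At 0.55 mS, the same voltage takes 27.5 mA, while 50 mA would produce about 91 V. Both are within the stimulator's 150 V, so its limit does not worry me. Using the same probe, volume and formulation also removes the obvious differences between calibration and experiment.

But will the conductance still be 0.55 mS when I pulse? I took that reading after injection, with no stated wait, and the comparison allows five minutes. Conductance fell because a nearly salt-free solution displaced tissue fluid around the electrodes. During the wait, that solution spreads along the fibres and ions move back in. Small ions diffuse roughly half a millimetre to a millimetre in five minutes, and a 50 µL depot has a radius of only about two millimetres even as a sphere. I therefore expect some recovery towards 1.0 mS, though I cannot calculate how much.

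That uncertainty is large enough to matter. If conductance recovered to 0.8 mS, 27.5 mA would give about 34 V, and with full recovery it would give just 55% of my chosen field. Permeabilization has a threshold, so expression could fall disproportionately. Randomization would spread the error across constructs without correcting it, and a weak promoter might become indistinguishable from the promoterless control. The day-seven images would not tell me why.

I am confident of the voltage I need, but neither calibration reading justifies a fixed current. I will leave the probe in place, read each muscle's conductance at five minutes by the calibration method, and immediately pulse at 50 V multiplied by that reading. I expect settings between 27.5 and 50 mA, with a muscle reading 0.8 mS, for example, receiving 40 mA.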